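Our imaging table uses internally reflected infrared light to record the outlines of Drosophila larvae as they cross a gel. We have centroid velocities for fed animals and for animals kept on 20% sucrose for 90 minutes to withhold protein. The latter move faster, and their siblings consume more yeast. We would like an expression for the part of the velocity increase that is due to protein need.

This sucrose is 200/342 = 0.58 M, which withdraws water and roughly doubles drinking. Assuming additive effects, sucrose velocity is S = F + W + N, where F is fed velocity, W reflects thirst and N is everything else. Thus S − F cannot isolate protein need, whatever the yeast intake.

Give larvae 15 minutes on plain water and measure their velocity, R, alongside both original groups. With thirst relieved, W ≈ S − R and N ≈ R − F. Expect N near zero, with any remainder only possibly nutritional. Run this rescue separately for yeast intake.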